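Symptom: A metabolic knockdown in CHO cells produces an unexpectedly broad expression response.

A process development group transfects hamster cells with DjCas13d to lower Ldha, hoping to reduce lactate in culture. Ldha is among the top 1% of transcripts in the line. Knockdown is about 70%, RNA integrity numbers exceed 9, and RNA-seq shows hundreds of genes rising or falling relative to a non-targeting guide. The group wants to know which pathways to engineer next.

Likely cause: Target binding activates Cas13d to cut bystander RNAs, and an abundant transcript such as Ldha activates a lot of enzyme. DjCas13d can distort expression this way with rRNA looking intact. The non-targeting guide leaves the enzyme inactive, so it cannot subtract the effect.

Remedy:

1. Repeat with hfCas13d, using the same spacer and its own non-targeting control. It usually gives similar knockdown with far fewer changes. Accept a few points less depletion, because simply lowering the DjCas13d dose is not reliably safe.
2. Before sequencing, co-express an untargeted fluorescent reporter. At 24 to 48 hours, divide targeting by non-targeting signal for each enzyme. A ratio reproducibly below one suggests collateral cleavage, although a normal ratio does not prove specificity.
3. At similar knockdown, distrust changes seen only with DjCas13d.
4. Confirm key pathways without Cas13, for example with siRNA, since even hfCas13d is imperfect.

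This ranking comes from limited work in human and mouse cells, and other labs report mixed results. Use step 2 to check it in your hamster line.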